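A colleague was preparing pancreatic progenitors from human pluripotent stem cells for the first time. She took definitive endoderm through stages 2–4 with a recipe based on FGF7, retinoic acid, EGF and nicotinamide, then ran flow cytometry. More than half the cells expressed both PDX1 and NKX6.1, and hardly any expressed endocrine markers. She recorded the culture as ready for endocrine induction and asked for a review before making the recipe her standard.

Her measurements cannot establish readiness. The recipe lacks a BMP inhibitor, so the double-positive cells may themselves carry an intestinal program and go on to make almost no C-peptide. Having few early endocrine cells does not rule this out.

She should stain PDX1, NKX6.1 and CDX2 in one sample at the end of stage 4, with definitive endoderm as the negative control. She should then divide the triple-positive count by the count of all PDX1+/NKX6.1+ cells. Total CDX2 would mislead her, since good cultures can contain it in NKX6.1-negative cells. A high ratio is a warning, although CDX2 is not a proven cause and has no validated cutoff.

If the ratio is high, she should try 50 ng/mL Noggin throughout stages 2–4 and check that CDX2 falls while double-positivity holds. Even that result is insufficient, because brief early LDN193189 can improve the stain without improving endocrine yield. Before adopting either recipe, she should put the original and modified cultures through identical induction and compare their C-peptide+/NKX6.1+ output.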